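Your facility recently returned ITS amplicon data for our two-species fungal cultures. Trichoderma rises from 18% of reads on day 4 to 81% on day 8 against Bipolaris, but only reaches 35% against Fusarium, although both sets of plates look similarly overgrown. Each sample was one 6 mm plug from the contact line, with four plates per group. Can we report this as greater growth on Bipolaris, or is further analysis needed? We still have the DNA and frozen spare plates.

Further analysis is needed before you call it greater growth. For now, you can report that Trichoderma made up a larger share of ITS reads at the contact line with Bipolaris.

Read percentages are relative, so the rise from 18% to 81% could reflect Trichoderma growing, Bipolaris DNA disappearing, or both. The hosts may also differ in biomass, ITS copy number, extraction yield and amplification efficiency. The same amount of Trichoderma could therefore give 81% with one and 35% with the other. Similar overgrowth doesn't settle it either, because Trichoderma can grow more densely over the same area or, depending on the host, invade beneath the colony along the agar.

I would proceed in this order.

1. Check the four individual values per group, read depths and taxonomic assignments. Trichoderma and Fusarium are both Hypocreales, so make sure reads haven't been left unassigned at that level.
2. Run Trichoderma-specific qPCR on the existing DNA, ideally for a single-copy gene such as tef1 or rpb2, with a genomic DNA standard curve. Confirm that neither host amplifies, and quantify each host too. Use the original extracts rather than normalised libraries, and calculate copies per plug.
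3. Test a tenfold dilution for inhibition, as Bipolaris melanin can interfere with PCR. It should add about 3.3 cycles. Digital PCR is a useful alternative if inhibition persists.
4. From each frozen plate, harvest all mycelium within the host colony's outline, including the overgrowth and the layer against the agar, since a plug can miss uneven or buried growth. Weigh and homogenise it, then extract a weighed portion, adding a known DNA spike to track recovery. Scale the qPCR result to copies per colony, and record colony area and sporulation, as both affect the total. Compare log copies by host and day, with plates as replicates.

If Trichoderma copies per colony increase more with Bipolaris, you can report greater accumulation of Trichoderma DNA there, as a proxy for growth. If they are similar, the read difference comes from host abundance, plug position or technical bias. Sequencing known DNA mixtures would reveal amplification bias, but would not provide absolute amounts.

Claims about killing would need fresh plates, with host-only controls and a viability test, because DNA persists after death and freezing affects survival.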